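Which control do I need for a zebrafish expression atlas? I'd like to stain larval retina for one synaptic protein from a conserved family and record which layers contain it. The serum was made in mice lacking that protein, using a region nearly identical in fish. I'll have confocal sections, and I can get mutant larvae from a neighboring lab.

Most people would try pre-immune serum and a synaptic marker, but neither distinguishes your protein from a synaptic paralog. Nor does the knockout host guarantee specificity: GGA3 serum from null mice binds their own GGA1 on blots. That isn't established for other families or fixed tissue, so test yours. Blot retina of the same larval age for each family member, beside target-rich tissue and purified standards. If the target is scarce, relatives could supply nearly all the staining. Enter a layer in the atlas only if its signal vanishes in identically stained null larvae with unchanged paralog levels.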